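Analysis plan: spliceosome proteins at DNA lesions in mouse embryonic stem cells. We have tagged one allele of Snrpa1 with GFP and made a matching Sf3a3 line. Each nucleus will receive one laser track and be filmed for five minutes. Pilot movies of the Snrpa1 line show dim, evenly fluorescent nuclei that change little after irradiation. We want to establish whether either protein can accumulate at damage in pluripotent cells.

A visible stripe needs available protein as well as binding sites. Before sites saturate, enrichment scales roughly with site abundance × affinity × free fraction. A factor busy with splicing may barely move, so untreated movies cannot settle our question.

We will therefore image each line after one hour with vehicle, 50 μM DRB to block transcription, or 100 nM spliceostatin A to block splicing. A fourth group will transiently express two to four times as much fusion, judged by brightness before damage.

From background-subtracted intensities, we will calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)], starting immediately after irradiation. Undamaged regions will set the noise around one, and GFP alone must show no recruitment. Each subunit will be scored separately, since inhibition can also deepen exclusion.

Stripes revealed by both drugs and extra expression would suggest limited availability. That explanation rests on one protein in human U2OS cells, so we will check whether the drugs speed photobleaching recovery in undamaged stem cells. Such stripes would not establish that the endogenous protein normally accumulates.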